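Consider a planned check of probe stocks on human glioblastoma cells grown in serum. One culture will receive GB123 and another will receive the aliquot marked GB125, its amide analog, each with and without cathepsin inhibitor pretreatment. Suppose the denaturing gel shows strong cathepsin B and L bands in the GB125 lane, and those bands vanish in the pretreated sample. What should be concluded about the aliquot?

Work from what each molecule can do. In serum-grown glioblastoma cells, genuine GB125 gives a strong band near 66 kDa, apparently albumin, because that labeling needs no warhead. Such a band alone would not suggest a mistake.

These bands, however, are cathepsins B and L, and an inhibitor removes them. Their labeling therefore depends on the active site, with which an amide cannot react. It follows that active probe reached the control culture. Suspect a tube swap or contamination, and repeat the control with GB125 of known identity.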